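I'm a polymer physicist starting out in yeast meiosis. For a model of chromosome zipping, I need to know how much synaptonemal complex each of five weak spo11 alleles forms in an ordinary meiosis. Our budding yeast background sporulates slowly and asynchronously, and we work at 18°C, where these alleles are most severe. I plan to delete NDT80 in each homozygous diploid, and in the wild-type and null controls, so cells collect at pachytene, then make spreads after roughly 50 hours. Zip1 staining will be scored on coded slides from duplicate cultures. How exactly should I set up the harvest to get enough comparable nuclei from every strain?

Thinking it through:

Getting enough nuclei is what the arrest does well, since slow and fast cells pile up at the same stage. Coded slides and duplicate cultures take care of scoring bias and culture variation, and using 18°C throughout keeps the alleles comparable. What I need to check is whether holding the cells changes the quantity you want.

Synapsis in budding yeast depends on Spo11 breaks, and the time available for making them is limited partly by Ndt80, which drives exit from prophase. Chromosomes that have not engaged their homologues also tend to stay competent for breakage. A weak allele makes few breaks and may provoke little checkpoint delay, so the cell can normally leave prophase with synapsis unfinished. Without NDT80, that same cell keeps adding breaks and initiating zipping. In your terms, you would be measuring something near saturation coverage when you want coverage after a finite nucleation window.

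Would the controls reveal this? Wild type already synapses fully, and the null has no activity to accumulate, so both could look perfect while the intermediate alleles drift upward. Nor can I count on the cold to prevent it, because it also lengthens the window. I think overestimation is likely, although I cannot predict its size for each allele.

So I would drop the single arrested harvest and use NDT80 intact diploids at 18°C. Run a pilot sampling about every four hours, using DAPI to follow nuclear divisions and locate each strain's prophase. Then harvest your duplicate cultures at five or six times spanning that window, spreading immediately. Score perhaps 100 to 200 randomly chosen nuclei per sample, staining tubulin to identify those with unseparated spindle poles independently of Zip1. Record linear Zip1 length, excluding polycomplexes, and compare its distributions over time. You will get enough nuclei by scanning more slides, and they will represent an ordinary meiosis.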